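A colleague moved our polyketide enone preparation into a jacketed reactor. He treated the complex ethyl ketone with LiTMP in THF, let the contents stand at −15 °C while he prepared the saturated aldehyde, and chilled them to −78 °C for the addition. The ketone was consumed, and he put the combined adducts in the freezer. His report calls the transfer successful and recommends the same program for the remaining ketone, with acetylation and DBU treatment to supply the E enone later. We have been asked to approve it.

The program should not be approved with the hold at −15 °C. Ketone consumption shows that coupling occurred, but it says nothing about the eventual alkene geometry. The report assumes that elimination will take any mixture of adducts to the more stable E enone. With complex ethyl ketones, however, enolization above −30 °C can leave about a quarter of the final product as Z, whereas stopping at −50 °C gives excellent E selectivity. Neither chilling before the addition nor using extra DBU is a dependable repair. The warm enolate may produce a different set of diastereomers that eliminate differently, but the mechanism is unsettled.

First, acetylate and eliminate a portion of the stored material. Integrate the β-vinyl protons in the crude NMR spectrum. E normally lies downfield, near δ 6.6, and an NOE between the α-methyl and γ-protons confirms it. Allow for an isomer separation on this batch.

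Then rewrite the program around the temperature of the contents, which can differ from that of the jacket.

1. Have the aldehyde ready beforehand. Dose LiTMP (2 equivalents) slowly into the ketone in THF (about 0.05 M) at −78 °C, and hold for 30 minutes.
2. Ramp to −50 °C without overshooting, and hold for 20 minutes.
3. Cool to −78 °C, dose the aldehyde (1.5 equivalents), and stir for 2 hours. Quench with aqueous bicarbonate, chromatograph, and combine the adducts.
4. Treat them with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes. Add pH 7 buffer and purify.
5. Stir the acetates overnight with DBU (35 equivalents) in THF at room temperature. Add pH 7 buffer and purify, expecting roughly 60–65% overall.

These temperature limits rest on few substrates. Run the revised program on a small charge, and approve it once the crude enone ratio is known.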